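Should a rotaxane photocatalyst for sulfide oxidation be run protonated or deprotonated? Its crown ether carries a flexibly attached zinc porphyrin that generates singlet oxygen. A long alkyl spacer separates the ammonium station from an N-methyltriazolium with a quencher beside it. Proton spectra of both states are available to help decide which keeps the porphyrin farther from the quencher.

Shielding lowers a chemical shift, so on deprotonation the N–CH₃ obeys, approximately,

Δδ = porphyrin shielding lost − crown shielding gained.

An extended thread makes the first term zero, predicting upfield movement. If the dication folds its porphyrin onto the vacant triazolium and shuttling loosens it, that term can dominate. Expect about +0.6 ppm here.

Confirm shuttling from the triazolium C–H (about +1.5 ppm). A downfield methyl then suggests closer quencher contact when protonated, making the deprotonated catalyst likelier to be active. Folding is inferred chiefly from calculations, so measure both singlet oxygen yields.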